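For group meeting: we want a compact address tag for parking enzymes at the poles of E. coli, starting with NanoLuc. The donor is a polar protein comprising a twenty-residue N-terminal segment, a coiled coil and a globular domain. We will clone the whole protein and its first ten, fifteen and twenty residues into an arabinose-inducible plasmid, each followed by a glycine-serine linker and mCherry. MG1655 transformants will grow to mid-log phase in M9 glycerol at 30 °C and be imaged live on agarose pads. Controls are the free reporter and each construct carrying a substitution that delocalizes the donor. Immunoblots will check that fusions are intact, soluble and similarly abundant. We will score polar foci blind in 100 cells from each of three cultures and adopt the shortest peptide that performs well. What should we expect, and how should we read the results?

We can reasonably expect the whole protein to reach the poles, but the peptides are less certain. The coiled coil may hold several weak N-terminal binding sites together, so a lone peptide could be diffuse even if it contains the true targeting sequence. A negative result would therefore show only that the peptide is insufficient in this fusion.

If a peptide does give foci, could they be inclusion bodies, which also collect at poles? Soluble, intact protein and a diffuse point mutant at similar abundance would make gross aggregation unlikely. Changing the first codons could alter expression, but our blots cover that. Live imaging avoids fixation artifacts, and blind scoring across three cultures should resolve any difference large enough to be useful.

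What those checks leave open is whether the peptide works on another cargo. We are selecting with mCherry and intend to deliver NanoLuc. Although nominally monomeric, mCherry may contribute weak self-association or surface contacts once concentrated, partly replacing the missing coiled coil. Free mCherry would still be diffuse because it lacks the peptide, and the mutant would be diffuse because its peptide is broken. Every control could thus behave perfectly while localization requires both peptide and fluorophore. We cannot say this is likely, but choosing the shortest passing peptide increases the risk of picking one that depends on such help.

We will run the screen as planned and read a positive as a peptide that localizes mCherry. Before adopting it, we will fuse that peptide and its delocalizing mutant to NanoLuc, with the same linker and no fluorescent protein, and locate both by anti-NanoLuc immunofluorescence alongside the whole-donor NanoLuc fusion. Polar enzyme that disperses with the substitution would justify calling the peptide an address tag.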